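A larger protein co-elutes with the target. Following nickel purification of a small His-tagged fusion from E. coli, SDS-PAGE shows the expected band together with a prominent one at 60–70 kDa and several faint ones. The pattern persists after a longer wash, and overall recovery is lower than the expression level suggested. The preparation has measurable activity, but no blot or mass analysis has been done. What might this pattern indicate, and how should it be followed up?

The likeliest explanation is a chaperone, DnaK at about 70 kDa or GroEL at about 60 kDa, bound to poorly folded fusion. That would also fit the low recovery. Try a wash with 5 mM ATP, 10 mM magnesium chloride and 150 mM KCl at room temperature, and express at 18 °C next time.

Alternatively, host proteins such as ArnA or GlmS may be binding spare nickel sites. Use less resin and 20 to 40 mM imidazole, or switch to cobalt. A persistent oligomer is less likely, but would appear on an anti-His blot.

Mass spectrometry of the excised band is the most direct test. Meanwhile, check the pellet and flow-through for missing target, and run gel filtration, assaying the fractions to confirm that activity follows your protein. If much is in the flow-through and the fusion carries a cationic or amphipathic peptide, the tag may be masked, so test mixing unclarified lysate with 0.2% sarkosyl overnight at room temperature, rechecking activity after purification and dialysis.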